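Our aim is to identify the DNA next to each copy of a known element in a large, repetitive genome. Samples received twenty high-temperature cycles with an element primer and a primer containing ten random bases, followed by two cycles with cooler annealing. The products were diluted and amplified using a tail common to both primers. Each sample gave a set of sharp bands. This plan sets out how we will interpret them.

A quick tally of binding sites would wrongly write these bands off as random-primer products. Such products need two inefficient priming events, whereas a linearly enriched junction needs one, which probably explains why junctions prevail.

We will therefore treat sharp bands as junctions and omit nesting. Above all, we will keep the cooler cycles to between one and three, never exceeding five. Single-primer controls will be reamplified alongside, and bands from the random primer alone will prompt fewer cool cycles. Because supporting evidence is narrow, we will sequence cloned bands, looking for element sequence beyond the primer.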